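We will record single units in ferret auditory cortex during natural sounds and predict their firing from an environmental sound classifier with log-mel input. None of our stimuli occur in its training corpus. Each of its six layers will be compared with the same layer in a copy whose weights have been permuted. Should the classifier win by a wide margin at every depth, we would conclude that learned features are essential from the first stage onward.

Reviewers may ask whether the classifier has memorized the stimuli, but their absence from its corpus answers that.

My concern is that necessity is being inferred from a disruption that may not be selective. If an intervention also blocks the signal on its way in, everything downstream suffers, whether or not the targeted property matters.

For speech networks predicting monkey auditory cortex, permutation can remove stimulus information that an untrained network conveys, probably because the larger trained weights saturate units once scrambled. Such a loss in your first layer could produce a wide margin at every depth, and you would call learning essential where random features might serve. The direct evidence is thin, so for ferrets and this classifier it is a suspicion to test.

Please define the training benefit against the architecture at its default initialization, so that damage from permutation cannot inflate it. Specify several seeds, identical fixed preprocessing and no inherited normalization statistics. Add a linear model of the log-mel input with matching lags, which the early untrained layers should approximately equal. If the permuted and fresh copies score alike, your choice of control doesn't affect the conclusion. If the permuted copy is lower, claim only the classifier's advantage over the fresh one.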